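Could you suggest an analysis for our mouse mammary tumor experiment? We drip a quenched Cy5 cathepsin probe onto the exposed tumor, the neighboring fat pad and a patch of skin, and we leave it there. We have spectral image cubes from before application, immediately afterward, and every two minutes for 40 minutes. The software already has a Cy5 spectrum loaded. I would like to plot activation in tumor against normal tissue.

A single Cy5 spectrum would exaggerate activation in normal tissue, because intact probe also glows. Its spectrum can be shifted, so give it its own component.

Take the intact reference from skin immediately after application and the activated reference from tumor at its peak. Subtract each site's pre-probe autofluorescence. Unmix every cube into these two spectra plus autofluorescence and bare stage, using nonnegative weights, and plot only the activated component, minus its pre-probe value.

Evidence for the shift is limited, so first confirm that your peak-normalized probe spectra differ more than replicates do.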